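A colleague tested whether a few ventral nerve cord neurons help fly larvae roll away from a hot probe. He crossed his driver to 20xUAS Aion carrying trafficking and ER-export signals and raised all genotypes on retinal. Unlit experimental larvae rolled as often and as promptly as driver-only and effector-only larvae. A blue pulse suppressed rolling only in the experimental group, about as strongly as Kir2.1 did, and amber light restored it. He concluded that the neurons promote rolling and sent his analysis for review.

The conclusion is sound, and the usual comparison of lit and unlit animals can stand.

This construct deserves a moment's attention because Aion with these signals can disturb behavior at 20xUAS even without activation. When that happens, the unlit animals are already impaired, and the light effect understates what the neurons do. One would then exclude stray light, apply closing light, and reduce expression if the deficit remained. The same risk makes 5xUAS the sensible first choice for a new build.

Here, however, the retinal-fed, unlit larvae matched both parental controls in frequency and latency. There is no depressed baseline to distort the estimate. High expression does not cause trouble under every driver, and nothing in these data calls for remaking the line.

He should report the fall in rolling probability with its confidence interval and plot all three genotypes before opening, after opening, and after closing. The Kir2.1 result belongs alongside them as the benchmark for inhibition. He can continue with this cross, repeating the unlit comparison whenever he changes drivers.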